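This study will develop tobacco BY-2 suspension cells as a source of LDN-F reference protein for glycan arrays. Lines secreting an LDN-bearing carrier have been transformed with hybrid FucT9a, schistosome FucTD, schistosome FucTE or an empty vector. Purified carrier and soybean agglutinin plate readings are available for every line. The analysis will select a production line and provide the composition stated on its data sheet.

The selection criterion will be LDN-F share by mass spectrometry. Lectin readings will serve only as a screen, because absence of GalNAc lowers them just as masking does. In Nicotiana benthamiana, all three enzymes suppress binding, yet FucT9a yields substantial fucosylated terminal GlcNAc while FucTD and FucTE yield mainly LDN-F. That knowledge is limited to one carrier and host, so we will not assume it holds here.

We will first blot all preparations with anti-LDN-F. Glycans will then be released with PNGase A, labeled with anthranilic acid, and measured in negative mode before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. On cores bearing xylose and fucose, resistant peaks at m/z 1860 and 1657 will be assigned to single LDN-F and fucosylated GlcNAc, respectively. Signal at 1714 will count as LDN-F without core fucose only if it survives.

Approximate shares will equal peak intensity divided by summed glycan intensity after digestion. Acceptance requires complete digestion of the empty-vector control and agreement with the blot ranking. The data sheet will list fucosylated GlcNAc separately as a possible ligand for fucose-binding receptors.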